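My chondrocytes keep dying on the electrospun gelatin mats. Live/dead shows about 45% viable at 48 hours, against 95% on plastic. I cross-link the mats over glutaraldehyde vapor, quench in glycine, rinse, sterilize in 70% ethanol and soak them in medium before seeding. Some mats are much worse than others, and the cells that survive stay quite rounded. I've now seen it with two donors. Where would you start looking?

I'd start with residual glutaraldehyde, since uneven vapor exposure or quenching would explain the variation between mats. Standardize thickness and exposure, air them overnight in the hood, quench in fresh 0.1 M glycine overnight, and wash for two days with several changes. Trapped ethanol is next, so follow sterilization with three 30-minute PBS washes and overnight medium.

To check, soak mats individually in medium for 24 hours and put that on cells on plastic. Death means something is leaching. Survival points to bound aldehydes or poor attachment, so try the longer quench and a serum precoat. If that fails, cross-link with EDC/NHS in 90% ethanol.

Rounding alone is normal for chondrocytes. Image a stained cell-free mat too, because these mats autofluoresce and can inflate dead counts.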